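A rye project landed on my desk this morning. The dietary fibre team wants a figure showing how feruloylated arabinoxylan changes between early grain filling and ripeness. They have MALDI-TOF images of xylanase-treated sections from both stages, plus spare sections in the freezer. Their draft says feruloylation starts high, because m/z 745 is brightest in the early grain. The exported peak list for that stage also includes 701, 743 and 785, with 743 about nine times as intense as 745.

What catches my eye is that 745 is roughly a tenth of 743, just what that peak's M+2 isotope should give. The series 701, 743 and 785 climbs in 42 Da steps, matching five pentoses with zero, one and two acetyls. This rye seems to behave like young wheat, where heavy acetylation hides the scarce feruloylated fragments. The draft's trend could even be backwards.

I will redo both stages with GH11 xylanase plus acetylxylan esterase, once a feruloylated standard shows that the esterase leaves ferulate attached. My starting conditions will be 5 U/mL xylanase, sprayed at 0.3 µL/mm², followed by three hours at 40 °C in saturated humidity. I have no established esterase dose for rye, so I will increase it on early sections until the ladder collapses. Neighbouring sections will get only xylanase, to show where the acetyl groups were.

Whatever stays at 745 and 877 after 743 and 875 have cleared is the signal I want. I will divide it by the nonferuloylated signal and compare the stages on that relative index.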